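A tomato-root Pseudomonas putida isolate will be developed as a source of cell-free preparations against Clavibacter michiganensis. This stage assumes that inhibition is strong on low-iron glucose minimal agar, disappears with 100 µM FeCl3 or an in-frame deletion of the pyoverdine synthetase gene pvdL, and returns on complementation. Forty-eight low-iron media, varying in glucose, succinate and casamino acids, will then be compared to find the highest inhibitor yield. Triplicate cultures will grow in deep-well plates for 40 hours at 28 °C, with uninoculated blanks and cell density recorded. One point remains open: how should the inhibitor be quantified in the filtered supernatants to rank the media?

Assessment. Pyoverdine absorbance would be convenient, but has pyoverdine been shown to be the inhibitor? Deletion and complementation establish only that pvdL is needed. Iron represses the same pathway, so it adds no independent confirmation. Another compound depending on that machinery or on pyoverdine signalling would behave identically, and changing the medium could separate its yield from the pigment's. Ranking by absorbance therefore risks selecting bright but inactive preparations.

The media will be ranked by anti-Clavibacter activity per volume, using serial dilutions of pH-matched filtrates on one low-iron assay agar, alongside the blanks. Buffered absorbance will also be recorded to reveal any media giving pigment without inhibition. The compound will remain unnamed unless purified pyoverdine reproduces the inhibition at the concentrations found in culture.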